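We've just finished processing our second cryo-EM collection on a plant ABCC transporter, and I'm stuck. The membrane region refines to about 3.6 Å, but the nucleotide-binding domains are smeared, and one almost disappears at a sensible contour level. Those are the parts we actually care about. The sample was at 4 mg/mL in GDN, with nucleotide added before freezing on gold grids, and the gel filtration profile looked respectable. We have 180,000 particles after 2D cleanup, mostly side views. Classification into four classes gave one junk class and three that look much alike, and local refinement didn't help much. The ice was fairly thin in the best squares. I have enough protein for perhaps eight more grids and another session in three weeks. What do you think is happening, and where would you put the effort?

Most likely your transporter is still largely inward-facing, with separated nucleotide-binding domains (NBDs) moving continuously. That is common in ABCC proteins and would explain the similar classes. I'd put most of the effort into trapping a closed state, since more of the same particles probably won't help.

1. Check the current map against open and closed MRP1 structures. Splayed cytoplasmic helices support failed trapping. If the helices are closed and an NBD is still missing, suspect damage at the air-water interface. Side views are fine provided they cover rotations around the long axis.

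2. Trap the protein. The best option is the catalytic glutamate-to-glutamine mutant in NBD2 with 5 to 10 mM MgATP, if you can make it in time. With your existing protein, use 5 mM MgATP and 1 to 2 mM freshly boiled orthovanadate for 15 minutes at room temperature, or beryllium fluoride as the alternative. Confirm ATPase inhibition on a small aliquot first, and add substrate if you know one. AMP-PNP often fails to close these transporters.

3. Split the grids between your two best traps, four each. Add fluorinated Fos-Choline-8 at about 3 mM to half just before freezing to protect against the interface, concentrating those samples to 5 or 6 mg/mL because it lowers particle counts. Collect in slightly thicker ice too, as the thinnest can damage protruding domains.

4. Meanwhile, give the existing data a few days. Subtract the micelle and membrane region, then classify without alignment using a generous soft NBD mask, six to ten classes and T values of about 20 to 40. Run 3D variability analysis at around 8 Å as well. Density that moves indicates flexibility, whereas density that simply vanishes suggests unfolding or clipping, so check a gel. A lone NBD is generally too small for local refinement.

Screen beforehand if possible, and run live 2D classification, switching grids if no compact NBD dimer appears. If neither trap works, move to the mutant in nanodiscs, or an NBD-binding nanobody if you need the open state.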